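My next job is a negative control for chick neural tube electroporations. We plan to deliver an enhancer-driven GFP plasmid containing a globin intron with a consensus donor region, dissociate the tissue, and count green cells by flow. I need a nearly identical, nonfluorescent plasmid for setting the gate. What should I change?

Ordinarily I'd mutate one donor base, but that control might glow and push my gate too high. With consensus flanks, single donor mutants of the mouse Vim intron stay fluorescent on plasmids in HEK293T and N2a cells. Whether that carries over to my intron in chick is unsettled, so I'll allow for it.

I'll change both donor bases and electroporate with a red marker, alongside separate parent and marker-only controls. Once the parent is bright and the double mutant sits at background, I'll set the gate on the double mutant.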